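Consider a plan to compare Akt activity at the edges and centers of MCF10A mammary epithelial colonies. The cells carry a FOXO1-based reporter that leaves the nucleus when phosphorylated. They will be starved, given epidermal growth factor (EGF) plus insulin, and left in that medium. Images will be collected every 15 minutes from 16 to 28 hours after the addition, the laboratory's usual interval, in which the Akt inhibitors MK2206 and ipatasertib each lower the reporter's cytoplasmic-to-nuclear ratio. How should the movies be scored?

The usual approach is to read the cytoplasmic-to-nuclear ratio as Akt activity throughout the recording, and here that is correct.

That reading fails just after stimulation. In starved MCF10A cells given EGF plus insulin, the reporter is not specific for Akt during approximately the first hour, and that hour must be excluded. These movies, however, start at hour 16. By then the signal reflects Akt, and two inhibitors already lower it over the interval being recorded. The movies also begin well beyond the first 4–8 hours, when the reporter may saturate. The relevant clock starts when the growth factors are added, so the first hour of filming is as usable as the rest.

The analysis has five steps.

1. Outline each nucleus and draw a narrow ring of cytoplasm around it, avoiding neighboring cells and empty space.
2. Subtract the background from both regions. Divide the mean cytoplasmic intensity by the mean nuclear intensity to obtain the ratio for that frame. A higher value indicates more Akt activity.
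3. Track the cells through the movie and classify them by a rule chosen beforehand. For example, an edge cell can be one that borders open space, and a central cell one that lies at least two cells inward.
4. Take each cell's median ratio over the recording. The median limits the influence of an occasional badly outlined frame.
5. Calculate the difference between edge and central cells within each colony, and summarize those differences across independent cultures. Cells that share a well are not independent replicates.

No additional control or trimming of the opening frames is needed. Use the full recording from 16 to 28 hours, and report the comparison as one of Akt activity.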